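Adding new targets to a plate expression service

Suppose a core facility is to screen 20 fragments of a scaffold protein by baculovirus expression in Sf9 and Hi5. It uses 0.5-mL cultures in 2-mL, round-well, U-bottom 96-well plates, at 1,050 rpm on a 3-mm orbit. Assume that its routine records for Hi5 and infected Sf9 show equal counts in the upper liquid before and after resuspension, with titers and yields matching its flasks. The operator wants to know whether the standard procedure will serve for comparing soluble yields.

The standard procedure will serve. Speed is a concern in plates of this geometry when a setting below 1,200 rpm has been chosen simply because it seems gentle, or because uninfected Sf9 grow well at it. Hi5 cells, and Sf9 cells enlarged by infection, can then collect at the bottom of the wells, and the operator risks weak Hi5 growth and inconsistent Sf9 data. A laboratory starting from nothing should therefore use 1,200 rpm both before and after infection.

That figure is not a sharp boundary below which every culture fails. A lower speed is acceptable when it already keeps the susceptible cells in suspension and delivers the titers and yields obtained in flasks. The records in this example meet both conditions. The paired counts cover Hi5 and infected Sf9, and the agreement with flasks shows that the cultures are productive as well as suspended.

Since the new targets involve no change of plate, volume, orbit or cell line, the operator should run all 20 at 1,050 rpm and compare their yields in the normal way.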